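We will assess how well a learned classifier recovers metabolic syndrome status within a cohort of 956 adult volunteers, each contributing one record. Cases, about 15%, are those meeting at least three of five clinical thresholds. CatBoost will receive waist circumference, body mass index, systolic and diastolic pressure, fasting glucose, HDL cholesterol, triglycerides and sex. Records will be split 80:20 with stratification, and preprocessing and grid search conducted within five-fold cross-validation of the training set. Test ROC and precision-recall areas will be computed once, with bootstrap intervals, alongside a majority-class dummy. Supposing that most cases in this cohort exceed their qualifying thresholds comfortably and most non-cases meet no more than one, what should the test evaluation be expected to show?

We expect nearly perfect discrimination. Status is determined by thresholds on waist, blood pressure, glucose, HDL and triglycerides, and the model receives all of these, along with sex for the sex-specific cut-offs. Boosted trees are well suited to learning thresholds and adding their contributions. About 765 training records, including roughly 115 cases, should be ample when most cases and non-cases lie far apart.

One possible objection is that the predictors also define the label. This would undermine a claim to predict future disease or to have discovered new risk factors. Our aim, however, is to measure recovery of current status within this cohort, for which the defining measurements are legitimate inputs. Nor does that relationship expose test records to training. Each volunteer appears once, preprocessing and tuning stay inside the training folds, and the test set is evaluated once.

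The test set will contain about 191 people, of whom roughly 29 will be cases. Errors should fall mainly among the few borderline records, such as people meeting two criteria and narrowly missing a third, where learned cut-offs may differ slightly from the clinical ones. Each missed case will cost about 3.5 points of sensitivity, and the precision-recall interval will probably be wider than the ROC interval. That uncertainty is small beside the expected advantage over the dummy, which will have a ROC area of 0.5 and average precision near 0.15, despite achieving 85% accuracy by calling everyone negative.

The straightforward expectation therefore holds. As rough estimates, CatBoost should reach a ROC area of 0.98 or higher and a precision-recall area above 0.9, with both intervals well clear of the dummy. We will read this as accurate recovery of rule-defined metabolic syndrome in held-out members of the cohort.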